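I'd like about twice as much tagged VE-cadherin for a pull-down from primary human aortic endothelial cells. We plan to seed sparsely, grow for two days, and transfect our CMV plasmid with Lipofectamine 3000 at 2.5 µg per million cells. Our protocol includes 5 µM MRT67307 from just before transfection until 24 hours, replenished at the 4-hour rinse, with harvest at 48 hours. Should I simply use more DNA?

Yes, double it. Reaching for DNA is the wrong first move when these cells lack MRT67307 after the rinse, because keeping it on brings a four- to fivefold gain. Your schedule already covers that. Extra DNA is also unreliable in cells seeded the previous day, but yours will be seeded sparsely and grown for two days, and under those conditions twice the DNA gives roughly twice the expression. Leave the drug timing as it is, match the DNA amount in your empty-vector control, and transfect with 5 µg per million cells.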